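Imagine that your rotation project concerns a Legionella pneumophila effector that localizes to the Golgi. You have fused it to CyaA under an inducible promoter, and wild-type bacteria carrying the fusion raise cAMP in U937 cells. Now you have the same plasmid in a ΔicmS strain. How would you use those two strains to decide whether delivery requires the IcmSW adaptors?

Take both cultures off the shaker in late exponential phase, having added IPTG about 2.5 hours before, in early exponential phase. Yes, you learned to wait for motile bacteria. But Dot/Icm is working already, and your promoter provides the cargo. Wait until stationary phase, and cells without IcmS chew up their coupling protein, DotL, while wild-type cells keep theirs. You would be comparing a damaged machine with an intact one, even at identical growth phases. Adaptor-independent RalF would suffer too, so include it, and trust your timing when both strains export it equally.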